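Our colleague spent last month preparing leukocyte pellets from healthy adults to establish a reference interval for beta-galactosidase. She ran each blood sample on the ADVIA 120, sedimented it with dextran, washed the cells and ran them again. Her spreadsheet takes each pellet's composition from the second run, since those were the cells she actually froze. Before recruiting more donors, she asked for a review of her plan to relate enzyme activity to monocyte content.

The monocyte column needs replacing. The ADVIA recognises neutrophils by their myeloperoxidase, some of which they release during even careful isolation. The paler cells then fall inside the monocyte gate. If a suspension held 60% neutrophils and 6% monocytes, misreading just a tenth of the neutrophils would double the monocytes. That is only an illustration, as the actual rate is not established.

She should keep the first run as the donor's values and take only the baso channel results from the second, because nuclear features are unaffected. For new pellets, she should measure composition by flow cytometry with lineage markers. A stained cytospin also works, but counting 400 cells leaves a 6% fraction uncertain by about 2.3 percentage points either way. Each fraction multiplied by the cells per pellet gives the number of that type.

For pellets already frozen, whole-blood fractions can stand in only if they agree adequately with flow or cytospin results from her next donors. She should express activity per leukocyte, since residual red cells supply most of the protein.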